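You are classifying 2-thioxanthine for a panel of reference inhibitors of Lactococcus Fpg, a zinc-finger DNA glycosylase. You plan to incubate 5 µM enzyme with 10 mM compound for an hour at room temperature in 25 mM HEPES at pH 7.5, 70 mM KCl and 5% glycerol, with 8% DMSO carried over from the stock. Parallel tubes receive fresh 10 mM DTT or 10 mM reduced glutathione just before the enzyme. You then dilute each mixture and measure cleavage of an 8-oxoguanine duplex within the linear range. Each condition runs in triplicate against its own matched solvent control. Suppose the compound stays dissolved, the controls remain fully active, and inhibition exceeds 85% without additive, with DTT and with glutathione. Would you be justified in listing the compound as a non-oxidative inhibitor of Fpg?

Inhibition above 85%, with dissolved compound, active solvent controls and a linear assay, is hard to blame on precipitate, DMSO or noise. Calling it non-oxidative requires more, because Fpg holds its zinc with four cysteines, and oxidizing them would wreck DNA binding. A thiopurine can form a reactive disulfide, and with compound in 2,000-fold excess, converting just 0.1% would supply one disulfide per enzyme molecule. Would my additives necessarily prevent that damage?

On a simple count they look adequate, since 10 mM compound can yield at most 5 mM disulfide at once. But both additives are thiols, working by the same exchange chemistry that would attack the enzyme, so their agreement is hardly two independent tests. Glutathione produces mixed disulfides and oxidized glutathione, which can themselves react with cysteines. DTT is stronger evidence, because it closes into a stable ring. Yet it also regenerates the thiopurine, which then has an hour in air and 8% DMSO to oxidize again. Such cycling, helped by trace metals, could consume reductant and generate peroxide, which neither additive removes quickly.

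My controls cannot exclude this. They lack the compound, so their full activity says nothing about oxidants that arise only when it is present. If those oxidants opened the zinc finger and it failed to refold on dilution, I could see strong inhibition in all three conditions, just as I would with a truly non-oxidative inhibitor. At such a high dose and a single late time point, even substantial protection could be hidden, because a slowed reaction might still finish within the hour. Anyone using my panel would then inherit the wrong mechanism.

I cannot tell whether oxidation is responsible, but I am sure this result would not exclude it. I will list 2-thioxanthine as an inhibitor of undetermined mechanism, and repeat the comparison across lower compound concentrations with excess neutralized TCEP, a phosphine that reduces disulfides essentially irreversibly, against its own solvent control. Protection there would point to oxidation, while unchanged potency would give the non-oxidative label real support.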